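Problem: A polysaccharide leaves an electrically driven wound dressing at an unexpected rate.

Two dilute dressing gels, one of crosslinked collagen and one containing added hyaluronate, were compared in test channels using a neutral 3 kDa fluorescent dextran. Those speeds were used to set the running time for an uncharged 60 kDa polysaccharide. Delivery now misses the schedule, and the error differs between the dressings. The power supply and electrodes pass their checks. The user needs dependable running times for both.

Likely cause: The small dextran may not represent the cargo. Size can matter even at 2% polymer, and its effect need not cancel between gels. In crosslinked gelatin, a large tracer can lose about half the mobility of a small one, whereas with anionic polyacrylate present it can gain about half. Support for this is narrow and findings vary, so test your collagen gels directly.

Remedy:

1. Run neutral 3, 10 and 70 kDa dextrans through both materials in the intended fluid, with at least three channels per gel.
2. Measure each resistance R, and obtain the field from current I and length L as E = IR/L.
3. Follow each front for equal periods with and without power. Its mobility is (v_on − v_off)/E.
4. Compare the dressings separately at each size, allowing opposite trends.
5. Estimate running times from the 70 kDa values, then confirm them with the polysaccharide.

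If the largest dextran is fastest, check it for residual charge, but do not discard the result automatically.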